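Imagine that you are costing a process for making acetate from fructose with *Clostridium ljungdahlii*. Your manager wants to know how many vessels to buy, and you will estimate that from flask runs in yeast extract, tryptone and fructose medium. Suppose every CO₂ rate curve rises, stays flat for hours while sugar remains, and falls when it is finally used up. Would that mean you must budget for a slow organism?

A rate that flattens with sugar remaining means something else may be limiting growth. For this organism in this medium, it is iron, and accepting those curves could inflate your order. In nitrogen-ventilated flasks of DSM 13528 with 5 g/L fructose, 20 µM iron(II) removes the plateau and roughly halves batch time. So run duplicates with and without iron from one active preculture, following OD, pH and sugar to completion. Check the dose separately under your reactor conditions, and count vessels using the batch time you get with sufficient iron.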